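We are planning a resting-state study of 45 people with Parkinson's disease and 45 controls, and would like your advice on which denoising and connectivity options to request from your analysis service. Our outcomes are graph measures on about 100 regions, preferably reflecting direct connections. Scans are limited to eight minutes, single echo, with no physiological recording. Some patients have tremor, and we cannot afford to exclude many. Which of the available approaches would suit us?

I'd request ICA-AROMA with white matter and CSF regression, followed by regularised partial correlations. I don't know your service's exact menu, but these are standard options. AROMA suits single-echo data, needs no physiological recordings and removes motion components without discarding frames, which matters with only eight minutes.

Ask for non-aggressive AROMA, with tissue signals extracted after that cleanup and a high-pass filter near 0.01 Hz. Skip low-pass filtering, which costs degrees of freedom that partial correlations need. Have someone inspect the components in a few patients with tremor. If AROMA is unavailable or performs poorly, use aCompCor with five components each from white matter and CSF, 12 to 24 motion parameters, and spike regressors for displacement above about 0.5 mm.

For connectivity, I'd use graphical lasso, tuning each person's penalty to give matched densities of roughly 5 to 50%. Graphs below about 25% can stay sensitive to motion, so ask for a version with the global signal regressed out before fitting. Adding it as an extra node is unlikely to help. Keep a version without that regression too, since it can distort group differences and its benefit needs checking in patients with tremor. Check that everyone has enough nonzero edges, and agree how negative ones are handled. Ledoit-Wolf shrinkage is a good alternative that needs no tuning. Both estimators only approximate direct connections and are noisy at this scan length, so also request Pearson graphs with and without global signal regression as a sensitivity analysis.

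Set exclusion rules beforehand, such as mean displacement above 0.5 mm or under five usable minutes. Request plots of connectivity and graph measures against motion and the degrees of freedom lost per group, and include mean displacement and each person's average pairwise correlation as covariates, bearing in mind that this can also remove real disease effects. Choose two or three primary graph measures, since 45 per group gives good power only for effects of about 0.6 standard deviations or more.

Before recruiting, pilot a few patients with tremor, using good head padding and forearm support, and a repetition time near one second if multiband is available. Keep eye instructions and time since medication consistent, and record tremor during the scan, ideally with an accelerometer, because it also produces real motor network activity that denoising won't remove.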